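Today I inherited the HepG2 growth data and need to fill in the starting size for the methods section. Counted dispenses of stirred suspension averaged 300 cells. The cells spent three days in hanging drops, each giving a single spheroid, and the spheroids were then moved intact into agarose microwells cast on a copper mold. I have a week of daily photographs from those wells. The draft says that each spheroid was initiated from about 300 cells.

I should keep "initiated from about 300 cells" and carry on with the growth analysis. The figure comes from counted dispenses, and I see no reason to reduce it.

I would hesitate if loose cells had been seeded straight into those microwells. Taking a solid mold out of agarose can damage the walls, which then catch settling cells and keep many out of the aggregate for days. In that situation the dose would be just a ceiling, and I would need images from rim to bottom before calling it a starting count.

Our cells, though, gathered at the bottom of hanging drops, against a smooth boundary between liquid and air. They first met molded agarose as finished spheroids. Whatever condition those walls were in, they could not have affected how many cells came together three days earlier.

I will give the mean and standard deviation of the dispense counts, define day zero as the day the drops were set, and note the transfer on day three. Then I can measure diameters from the photographs and plot the curves.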